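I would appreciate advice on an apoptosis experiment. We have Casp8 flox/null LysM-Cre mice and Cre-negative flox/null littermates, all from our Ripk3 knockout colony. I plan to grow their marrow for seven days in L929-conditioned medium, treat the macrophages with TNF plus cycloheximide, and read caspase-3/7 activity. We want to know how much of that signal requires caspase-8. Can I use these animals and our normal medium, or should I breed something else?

You can use the animals and medium you have. A Casp8 flox/null cross is a concern when necroptosis is intact, because one early excision may kill progenitors and leave undeleted cells to take over. In that setting I would recommend flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF. Your mice all lack RIPK3, however, so that death pathway is already closed, and the null allele should simply help deletion as it normally does.

Grow both genotypes with the same batch of L929 medium and replate equal numbers on day 6. On day 7, set up vehicle, TNF alone, cycloheximide alone and the combination. Compare the rise in caspase-3/7 activity between genotypes, treating each mouse as a replicate.

Reports on making caspase-8-deficient macrophages are mixed, so do the routine PCR and immunoblot on your differentiated cells. Any remaining caspase-8 could account for residual signal. State your conclusion as applying to a RIPK3-deficient background, with controls carrying one functional Casp8 copy.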